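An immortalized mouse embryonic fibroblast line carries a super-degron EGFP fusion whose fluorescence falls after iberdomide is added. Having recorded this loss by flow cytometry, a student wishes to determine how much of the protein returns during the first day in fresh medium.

Fluorescence returns when synthesis outpaces degradation, and the preceding dose governs whether that gain lasts. After 0.1–1 μM, an increase at 3 h gives way to a decline by 6 h, which a second wash does not prevent. Therefore, treat with about 10 nM for 6 h, which depletes nearly as rapidly even with unmodified cereblon. Rinse, then compare with washed vehicle controls at 0, 3, 6 and 24 h. Expect approximately 70% of baseline by 3 h, maintained at 24 h. Should the signal fall back, lower the concentration first.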